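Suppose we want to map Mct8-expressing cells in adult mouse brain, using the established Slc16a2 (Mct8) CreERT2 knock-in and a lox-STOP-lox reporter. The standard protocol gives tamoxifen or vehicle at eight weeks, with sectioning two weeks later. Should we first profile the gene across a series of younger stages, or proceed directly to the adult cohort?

A label is being trusted for its adult pattern, and specificity can fail outside the conditions examined. A Sigma-1 receptor antibody that is clean on denaturing blots, for example, can give an unexplained band on native ones. Constitutive Cre drivers need stage-by-stage scrutiny for a comparable reason: BCMA-Cre labels whole mice, probably through a 4- to 8-cell pulse, and Mct8-Cre probably records a later one.

That failure requires active recombinase in the embryo. Here the enzyme depends on tamoxifen, which arrives weeks after birth, and adult induction is known to give specific labeling at this locus. An embryonic expression profile would not change the interpretation. Proceed directly to the adult cohort under the standard protocol.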